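Injecting B16F10 melanoma cells into mouse skin is meant to produce tumours of predictable size. Cultures that have become crowded, however, give smaller or fewer tumours, even when the same number of living cells is injected. They have probably moved toward a mature, slowly dividing state.

An assay for oxidation of the protein p53 has a related weakness. Cells raised in abundant glucose show hardly any disulfide-linked p53 after peroxide, even when treated in buffer, probably because glucose has fuelled systems that remove the bonds. The mechanisms need not be alike. What the two share is that standardising the test leaves the effects of earlier culture in place.

Now apply this to a fermentation.

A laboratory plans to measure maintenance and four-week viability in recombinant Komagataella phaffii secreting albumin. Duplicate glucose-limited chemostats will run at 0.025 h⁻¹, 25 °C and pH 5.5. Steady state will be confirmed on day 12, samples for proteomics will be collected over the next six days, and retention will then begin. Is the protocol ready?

Retention takes the place of the injection or the peroxide, and the chemostat is the earlier culture. The sampling days leave its readings steady, but that no more guarantees later performance than a viable count guarantees a tumour. The laboratory risks describing its strain as costly to maintain and short-lived when the schedule is responsible.

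The parallels only tell us where to look. The particular fact is that this yeast, after eighteen days at this rate instead of twelve, can need nearly double the maintenance glucose and show lower viability and biomass yield, although only about five more generations have passed. This rests on one strain and remains unexplained. Revise the protocol to switch both vessels on day 12, at about seven volume changes. Move the extended sampling to a separate chemostat, and write the same limit into all later runs.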